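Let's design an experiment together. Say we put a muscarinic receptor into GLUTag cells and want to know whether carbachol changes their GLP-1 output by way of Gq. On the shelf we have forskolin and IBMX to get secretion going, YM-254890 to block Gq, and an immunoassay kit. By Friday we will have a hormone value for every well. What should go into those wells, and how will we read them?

First, pick a stimulus that your blocker leaves alone. Here that means the phorbol ester PMA, at 300 nM. Forskolin with IBMX looks neutral because it raises cAMP directly, yet even 100 nM YM-254890 cuts the secretion it evokes in these cells, with no receptor added. You could easily mistake that loss for blocked receptor signalling.

Now lay out buffer, PMA, and PMA with carbachol. Run all three with and without blocker, in control cells and receptor cells. Express carbachol wells as a percentage of their own PMA-only wells, and keep looking at the raw values.

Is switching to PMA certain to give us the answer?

No. It avoids the suppression, but it can weaken a receptor's effect. It also turns on protein kinase C, downstream of Gq, so it might bypass the very signal we're testing. Its ability to reveal a Gq-dependent effect hasn't been established.

So demand two things of your plate: the blocker spares the stimulus, and your receptor visibly does something. With both in hand, read a shrinking effect as support for Gq, and a clear, unchanged one as not needing Gq under these conditions.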